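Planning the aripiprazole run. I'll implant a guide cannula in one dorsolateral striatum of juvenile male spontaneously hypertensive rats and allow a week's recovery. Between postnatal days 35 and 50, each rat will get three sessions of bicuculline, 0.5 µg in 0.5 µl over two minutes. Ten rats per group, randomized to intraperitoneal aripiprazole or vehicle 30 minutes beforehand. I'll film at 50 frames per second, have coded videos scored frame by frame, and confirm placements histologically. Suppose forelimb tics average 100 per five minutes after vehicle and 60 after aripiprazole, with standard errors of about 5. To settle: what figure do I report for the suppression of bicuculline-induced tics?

Let's follow one rat through a session. He is picked up, injected and left for 30 minutes, then handled again for the infusion. That is arousing, especially in this strain, but the vehicle rats experience the same thing. Meanwhile, aripiprazole is reaching his brain, and it will act for hours. Bicuculline then blocks local GABA-A receptors, tics begin within minutes, and they fade over roughly an hour as it disperses. So if we count over the same window after infusion in both groups, we catch him with both drugs active.

Could he simply be too drowsy to move? Aripiprazole can reduce activity, depending on dose. However, these tics are involuntary jerks driven by bursts from disinhibited striatum, and they continue in a resting animal. To create the whole difference through missed events, we would have to overlook four tics in ten. At 50 frames per second, a jerk lasting roughly a tenth of a second spans five frames, so that is unlikely. Sedation bears on how selective the drug is, and we can check general activity in the same videos, but the lower count would still be real.

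Then he comes back twice more, a little older and with some scarring at the tip. Could the site stop responding? Three slow half-microlitre infusions are a modest burden, and any drift from growth or scarring should affect both randomized groups alike. It would take a large, one-sided change to produce this gap, and our histology would reveal displaced tips or substantial damage.

We report a 40% reduction in tic frequency relative to vehicle, or 40 fewer tics per five minutes. Taking the standard errors as between rats, with each rat's sessions averaged, the difference has a standard error of about 7. That gives an approximate 95% interval of 25–55 fewer tics, or about 28–52% suppression, at the dose and time window tested.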